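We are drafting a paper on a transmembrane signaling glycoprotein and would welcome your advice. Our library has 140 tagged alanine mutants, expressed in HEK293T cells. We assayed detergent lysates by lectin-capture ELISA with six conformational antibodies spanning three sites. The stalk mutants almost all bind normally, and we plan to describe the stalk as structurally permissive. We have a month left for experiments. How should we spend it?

Run all six antibodies on fixed, permeabilized cells by flow cytometry, making sure to include the stalk mutants that looked normal. Your claim rests on those mutants, and binding after extraction does not establish how they fold in a membrane. A sensitive region can yield several times as many flags on cells. Evidence on how often this happens is limited, so your stalk needs its own comparison.

Spend the first week titrating both assays into the linear range with wild type, aiming for flow signals more than five times background.

Over the next two weeks, collect replicates and express binding as 100 × (mutant − mock)/(wild type − mock). Leave out constructs with tag levels below about 40% of wild type. In each format, mark possible global misfolding wherever all six antibodies read below 50%. Then map which mutants pass both assays, fail both, or differ.

Use the last week to test signaling and surface delivery for those that differ, remembering that a signaling defect alone does not prove misfolding. Keep "permissive" only if both formats support it.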